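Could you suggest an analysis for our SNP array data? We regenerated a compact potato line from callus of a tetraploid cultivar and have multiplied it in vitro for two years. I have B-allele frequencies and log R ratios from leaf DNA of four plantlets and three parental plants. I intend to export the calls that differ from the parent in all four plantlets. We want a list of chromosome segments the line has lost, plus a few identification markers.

Plantlets of one cultured line can carry different deletions or different mixtures of cell lineages. One intact plantlet among your four would therefore erase a deletion carried by most of your stock.

1. Select probes heterozygous in all three parental plants, and compare those plants with each other to measure noise.
2. Plot each plantlet separately against the parent. Look for runs of neighboring probes with shifted allele frequencies and lowered log R ratios. After loss of one copy, the remaining heterozygous probes move toward 1/3 or 2/3.
3. Use continuous values, since genotype calls hide partial loss. If a proportion f of cells carries the deletion, an allele unique to that copy is expected at (1−f)/(4−f).
4. Keep every supported region, labeled as shared or sample-specific.
5. Confirm copy number by digital PCR. Then genotype dozens of plantlets, sampling roots, stems and leaves alongside parental controls. Four leaves cannot establish prevalence.

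For single-SNP identification markers, do require agreement among all four, absence from related cultivars and validation in independent plants. Finding new point mutations will probably require sequencing.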